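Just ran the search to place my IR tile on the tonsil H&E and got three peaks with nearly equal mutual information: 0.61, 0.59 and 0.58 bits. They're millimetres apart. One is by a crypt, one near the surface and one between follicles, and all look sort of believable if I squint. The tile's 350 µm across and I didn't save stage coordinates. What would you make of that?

I'd treat the tile as unplaced for now. Those scores are too close to pick a winner, and all three could be wrong. Tonsil is repetitive, and 350 µm of mostly lymphoid tissue can match many places.

I'd work through it in this order:

1. Look for independent evidence of position. Check the raw file header, since many instruments store coordinates automatically, and look for a visible snapshot, an overview mosaic or tiles measured just before and after.

2. Give the match more structure. Make images of amide I near 1655 cm⁻¹, the nucleic acid region near 1085 cm⁻¹ relative to amide I, and collagen near 1338 cm⁻¹. Compare the nucleic acid image with the haematoxylin channel, blurred and downsampled to your IR resolution. Check the pixel size and try the mirrored tile too.

3. Test what each site predicts. The surface candidate should show a band of squamous epithelium if it overlaps it, the crypt a cleft or epithelium mixed with lymphocytes, and the interfollicular site small vessels without epithelium. Mark three or four features in the IR before viewing the overlays, so you can't talk yourself into a fit.

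4. Check stability. Refine each candidate with rotation and translation only, then repeat with different bands and histogram bins, say 16 and 32. Search with each half of the tile separately as well. A true match should stay put, with the halves landing side by side. If the next ten distinct peaks also score around 0.57, your three are probably just the top of the background.

I'd accept a site only if it is stable and your marked features agree within two or three IR pixels. Otherwise, if the IR section is still unstained, take a coarse 2 to 3 mm mosaic around each candidate and match IR to IR. Failing that, leave the tile out of anything needing histological labels. Next time, save a whole-section overview with the tile marked.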